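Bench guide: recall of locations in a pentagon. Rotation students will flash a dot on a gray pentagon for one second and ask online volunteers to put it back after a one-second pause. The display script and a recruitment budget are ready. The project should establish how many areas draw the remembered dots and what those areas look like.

Most people would first fit five prototypes, but that fixes the answer beforehand. On simple shapes, relayed responses form graded clusters toward edges and vertices, outnumbering the classic prototypes.

1. Start about 500 chains at uniformly random positions, to cover the figure.
2. Pass each response to someone new to that chain for about 20 rounds, so drift accumulates. Confirm that the distribution has settled.
3. Smooth the endpoints with a Gaussian of width 0.025 of image size, to show each region's form.
4. Because counts vary with smoothing and viewing time, report both alongside the whole map.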